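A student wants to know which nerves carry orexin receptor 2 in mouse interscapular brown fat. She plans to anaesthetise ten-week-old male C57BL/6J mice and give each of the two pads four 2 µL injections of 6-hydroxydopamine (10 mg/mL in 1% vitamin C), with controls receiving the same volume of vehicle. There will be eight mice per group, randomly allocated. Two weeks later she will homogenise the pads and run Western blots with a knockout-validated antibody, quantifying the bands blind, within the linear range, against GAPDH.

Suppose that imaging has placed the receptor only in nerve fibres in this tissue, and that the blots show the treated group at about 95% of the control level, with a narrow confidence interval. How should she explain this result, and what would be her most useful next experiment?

The blot reports total receptor protein. Knockout validation makes an unrelated band unlikely, and imaging argues against adipocytes masking a loss from nerves. Since 6-hydroxydopamine destroys noradrenergic terminals while largely sparing sensory fibres, a mainly sympathetic receptor should fall sharply.

Failed denervation would also leave the band unchanged. However, 80 µg per pad, spread over four sites and protected by ascorbate, should produce a substantial lesion, and two weeks allows debris to clear with limited regrowth. Even if only half the sympathetic fibres were lost, a receptor confined to them would read near 50%. Reaching 95% would require almost complete failure across eight mice, which is unlikely and easily checked by blotting the same lysates for tyrosine hydroxylase.

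The best explanation is that most of the receptor lies on non-sympathetic fibres, most likely sensory ones, although a small sympathetic share remains possible. The most useful next experiment is selective sensory denervation with local capsaicin or resiniferatoxin against vehicle, repeating the receptor blot while confirming that CGRP falls and tyrosine hydroxylase is preserved. Receptor loss, supported by co-staining with CGRP, would turn an inference by exclusion into positive evidence.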